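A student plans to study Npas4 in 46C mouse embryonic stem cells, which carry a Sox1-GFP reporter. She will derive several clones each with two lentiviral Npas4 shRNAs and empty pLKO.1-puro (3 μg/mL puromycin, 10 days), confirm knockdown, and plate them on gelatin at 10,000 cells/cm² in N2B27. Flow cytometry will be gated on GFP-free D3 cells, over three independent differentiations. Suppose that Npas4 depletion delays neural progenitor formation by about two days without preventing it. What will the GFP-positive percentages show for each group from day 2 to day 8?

I first wonder whether transduction and cloning could shift differentiation by themselves. An insertion or an unusual founder cell can certainly make one clone slow. But the empty-vector clones undergo the same handling, and a false two-day delay would have to recur across independent clones with both hairpins while sparing the controls. That seems unlikely.

Then I consider what else puromycin does here. The 46C reporter includes puromycin resistance driven by Sox1, so the drug can select neural cells. Undifferentiated cells barely express Sox1, though, so selection under self-renewal conditions should still recover transduced stem cell clones. With the drug absent during differentiation, it cannot enrich the GFP-positive fraction. Gelatin, N2B27 and this plating density are standard for these cells, and pLKO.1-puro adds no fluorescence.

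I also think about GFP persisting after Sox1 switches off. That will blur the late decline as progenitors become neurons, but it should not conceal a two-day difference in onset.

So I expect all groups to be near the D3 background on day 2, with at most a few percent positive. As rough estimates, empty-vector clones should reach 30–60% on day 4 and 60–80% around days 5 to 6, then plateau or decline. Both knockdown groups should remain around 10% or below on day 4, reach 30–60% on day 6 and approach the control peak by days 7 to 8. The gap should be clearest around days 4 to 5 and largely close by day 8, when knockdown clones could even exceed declining controls.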